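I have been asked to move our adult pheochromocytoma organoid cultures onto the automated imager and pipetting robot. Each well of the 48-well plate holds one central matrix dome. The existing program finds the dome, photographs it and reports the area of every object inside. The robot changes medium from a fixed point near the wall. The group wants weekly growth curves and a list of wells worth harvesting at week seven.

A quick run could score productive wells as empty and mistake contracted cells for giant organoids. From about day 14, organoids can arise outside the dome, while the network inside later shrinks into a dense cluster. I will therefore tile whole wells at 4× from plating onwards, count outside and inside structures separately, and exclude dense clusters from yield. The robot might aspirate organoids, so I will feed by hand from clear spots. Harvest will begin with medium and floor rinses. This format is untested, so my scans must establish where growth occurs.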